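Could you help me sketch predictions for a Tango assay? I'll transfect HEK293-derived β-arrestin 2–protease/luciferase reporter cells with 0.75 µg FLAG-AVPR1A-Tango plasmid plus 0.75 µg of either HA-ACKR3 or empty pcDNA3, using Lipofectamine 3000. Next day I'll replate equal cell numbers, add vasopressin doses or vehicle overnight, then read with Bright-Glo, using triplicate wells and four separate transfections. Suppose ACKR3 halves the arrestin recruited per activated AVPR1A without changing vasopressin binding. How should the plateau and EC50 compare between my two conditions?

The second plasmid does more than supply ACKR3, because making another receptor uses translation and trafficking capacity that empty vector spares. Surface AVPR1A would have to fall by half to mimic your whole effect. With total DNA, lipid and promoter load matched, a smaller shift seems likelier, and parallel surface FLAG staining would measure it.

Replating can also alter receptors if you use trypsin, which clips exposed proteins and tags. Both conditions receive the same treatment and replenish receptors overnight, so this should barely affect their ratio.

The reporter itself accumulates signal through irreversible cleavage and transcription. If overnight stimulation exhausted the cleavable receptor or saturated transcription, halving recruitment would lower the plateau less and shift the curve rightwards. That requires operating near the ceiling, which nothing here particularly suggests.

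I would therefore sketch the ACKR3 curve with about half the vehicle-subtracted plateau and essentially the same EC50. Unchanged binding gives the same occupancy at each dose, and each occupied receptor yields half the signal. Plot both against the empty-vector maximum, because normalising each to its own maximum would make them overlap.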